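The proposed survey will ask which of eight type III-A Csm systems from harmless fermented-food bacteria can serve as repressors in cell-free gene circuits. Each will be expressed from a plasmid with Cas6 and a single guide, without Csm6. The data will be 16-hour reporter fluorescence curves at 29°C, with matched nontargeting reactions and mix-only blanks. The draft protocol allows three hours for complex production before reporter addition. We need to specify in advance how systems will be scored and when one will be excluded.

The primary analysis will use reactions in which all plasmids are added simultaneously, replacing the draft schedule. Without Csm6, prior expression can mask repression by Ligilactobacillus salivarius Csm complexes. Whether this extends to distant relatives or other extracts is unknown, so we will treat it as a possible source of false exclusions and test for it.

Each system will receive several guides, including early transcript targets whose flanks do not pair with the crRNA tag. Endpoint repression will be calculated as 1 − (targeting − blank)/(nontargeting − blank). A template-strand guide will check RNA specificity, and any claim of cleavage will require Csm-free and catalytically dead controls.

For every apparent negative, the leading guide and its nontargeting control will be retested under simultaneous and delayed reporter addition, in triplicate, with a single lot of mix. Raw values will accompany the scores. If the delayed control loses most of its signal, we will first try a shorter delay or fresh mix.

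Systems giving strong, controlled repression under either schedule will advance on that schedule. The remainder will receive additional guides and a direct RNA cleavage test before any is excluded as inactive.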